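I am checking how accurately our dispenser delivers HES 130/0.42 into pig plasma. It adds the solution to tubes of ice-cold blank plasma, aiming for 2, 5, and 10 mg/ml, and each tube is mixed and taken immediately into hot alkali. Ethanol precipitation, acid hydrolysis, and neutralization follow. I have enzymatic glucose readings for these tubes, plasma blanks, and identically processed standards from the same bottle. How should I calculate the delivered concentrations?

Adjusting these readings upward just because they come from HES in plasma would overstate delivery and could make a good dispenser look faulty.

An enzymatic assay does underestimate starch that has circulated in an animal. There, breakdown and clearance raise the degree of substitution, mostly before a 30-minute infusion is over, leaving proportionally less plain glucose for the enzyme to detect. Your starch went into cold plasma and straight on to digestion. It had no meaningful opportunity to degrade, and nothing was cleared, so it is still the same material as your standards.

Use the ordinary calculation. Subtract the appropriate blank from each reading and fit the standards to signal = slope × concentration + intercept. For each tube, calculate concentration = (signal − intercept)/slope, allowing for any dilution that the standards did not share. Then express delivery as 100 × measured concentration/target concentration.

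Confirm that the readings lie within the standard range, and report the mean and coefficient of variation at each target. Your existing enzymatic data are enough to answer the question.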